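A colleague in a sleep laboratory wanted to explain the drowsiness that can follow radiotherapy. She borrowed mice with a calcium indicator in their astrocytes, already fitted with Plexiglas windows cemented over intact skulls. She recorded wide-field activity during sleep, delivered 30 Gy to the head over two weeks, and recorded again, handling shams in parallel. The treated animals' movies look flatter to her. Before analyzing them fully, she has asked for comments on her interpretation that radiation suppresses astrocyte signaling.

Most people would normalize each mouse to its first recording and subtract the change in shams. Here that cannot isolate astrocyte signaling, because the windows were irradiated along with the brains. X-rays can compromise this kind of implant, and only the treated animals' later movies would carry the defect. Extra background and blur reduce ΔF/F, while noisier traces look less synchronized.

She can examine her raw images for deterioration, but these movies alone cannot establish a cellular effect. Nor should she dismiss the whole change as artifact, since radiation can also alter cortical function. Electrophysiology could confirm a neuronal change, although it would not directly verify astrocyte calcium.

My main request is a repeat in which the windows are installed after exposure.

1. She should start with unoperated, age-matched mice, randomized to X-rays or sham anesthesia. The sham cohort takes the place of pretreatment movies.
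2. Treatment should consist of 3 Gy on ten successive weekdays, with the last designated day 0.
3. Both cohorts should receive windows near days 7–14, depending on scalp health and weight. That delay is a working suggestion without validation.
4. The mice need to recover and then have a week to get used to head fixation.
5. Both cohorts should be recorded near days 28, 56 and 84, matched for age, time since surgery and sleep state.
6. Every recording should include raw fluorescence, reflectance and vessel sharpness checks at locked settings.
7. She should remove the effect of hemoglobin absorption before comparing spectra and networks. Across-the-board loss would suggest the optics, while frequency-specific loss above the noise floor would favor the tissue.

This concern has only modest support, and I cannot say how much of her flattening it explains or supply a correction factor. To retain a paired design in future, she would need prior evidence from living mice that irradiated and sham windows perform equally well over the entire observation period.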